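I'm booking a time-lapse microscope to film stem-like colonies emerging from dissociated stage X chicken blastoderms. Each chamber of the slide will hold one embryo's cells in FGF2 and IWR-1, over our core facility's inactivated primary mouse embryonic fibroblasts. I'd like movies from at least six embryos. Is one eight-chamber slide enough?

Probably, if you switch to inactivated STO feeders. On primary fibroblasts in that medium, most chicken cells differentiate, leaving perhaps one useful chamber. STO should give colonies in most of them.

Plate mitomycin-treated STO on gelatin the day before, then seed with IWR-1, XAV-939 and 4 ng/mL FGF2. Adding the second inhibitor without changing feeders won't solve it, and neither will extra FGF2. This advice rests on limited evidence, so try a slide with spare embryos before booking. Film early, because these cultures persist for only several passages.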